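Washed red blood cells can leak haemoglobin in nothing more than warm buffer. Protein protects them, probably by coating surfaces, so a buffer-only blank may suffer more background damage than the test sample. Subtract it, and a mildly damaging protein looks harmless.

Molecular tension gauges have a related problem. A version cut loose at one end should feel no pull, yet can give a higher reading than the working gauge, possibly because its shape changes. Neither control is as idle as it looks.

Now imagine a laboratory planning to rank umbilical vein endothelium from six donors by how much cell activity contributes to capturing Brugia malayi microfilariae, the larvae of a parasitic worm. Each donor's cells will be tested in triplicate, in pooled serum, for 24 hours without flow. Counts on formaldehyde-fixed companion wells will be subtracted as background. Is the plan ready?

Every score depends on one chemically altered reference, and anything that the alteration contributes will be taken out of the result. Like the bare buffer and the severed gauge, fixed cells may read too high. Every donor could score below zero, with the ranking driven by responses to fixative.

Aldehyde treatment can make endothelium hold ten times as many larvae or more, perhaps by exposing binding sites. Laboratories report mixed results, so a pilot should test fixation as a surface treatment in its own right. For background, use each donor's unfixed cells, given the lowest effective dose of the respiratory inhibitor sodium azide for two hours at 37°C and washed five times. Check that larvae swim normally and, because inhibition can wear off, that cells are inactive and confluent both after washing and at 24 hours.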